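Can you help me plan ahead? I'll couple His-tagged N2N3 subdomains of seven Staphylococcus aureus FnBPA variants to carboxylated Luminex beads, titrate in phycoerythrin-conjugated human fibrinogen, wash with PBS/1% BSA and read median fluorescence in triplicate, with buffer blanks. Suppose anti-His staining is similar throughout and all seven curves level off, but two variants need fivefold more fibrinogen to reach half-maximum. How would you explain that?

Those two variants most likely bind fibrinogen with about fivefold lower apparent affinity, because of sequence differences in their N2N3 subdomains.

The concentration giving half-maximal binding mainly reflects the strength of the interaction, while the plateau reflects how many functional sites are on the bead. All seven curves level off, so their midpoints are well defined, and similar anti-His staining argues against unequal coupling. Even if some protein were inactivated during coupling, that would mainly lower the plateau and leave the midpoint where it was.

Buffer blanks won't reveal fibrinogen sticking nonspecifically or through its phycoerythrin, so it is fair to ask whether that could produce the pattern. Such sticking usually keeps rising with concentration, whereas your curves saturate. The bead chemistry, conjugate and BSA washes are also common to all seven, and the coatings are closely related proteins at similar density. To create this shift, the label would have to bind saturably and discriminate between variants of a known fibrinogen-binding domain, which is far-fetched. It doesn't change my reading.

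Mechanistically, FnBPA binds the C-terminus of the fibrinogen gamma chain in a trench between N2 and N3. Substitutions in or near that trench could remove contacts or alter how the two subdomains sit together, slowing association or speeding release. The change is modest: fivefold corresponds to roughly 4 kJ/mol at room temperature, which one or two substitutions could easily supply.

Fit each blank-subtracted curve with its own plateau, and report the half-maximal concentrations with confidence intervals. Call them apparent affinities, since fibrinogen has two gamma chains and the beads are washed before reading. Then align the seven sequences and look for residues near the trench that distinguish the two weaker binders from the other five.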